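Would your result survive an equally reasonable setup? Biochemists who measure fusion between two sets of membrane vesicles find out by exchanging the sets' fluorescent probes. A reproducibly strong signal can become weak, possibly because dyes travel without fusion. Replicates miss this, as they miss the effect of any decision that they all have in common. Users of our sequencing service should keep that in mind for projects like this one.

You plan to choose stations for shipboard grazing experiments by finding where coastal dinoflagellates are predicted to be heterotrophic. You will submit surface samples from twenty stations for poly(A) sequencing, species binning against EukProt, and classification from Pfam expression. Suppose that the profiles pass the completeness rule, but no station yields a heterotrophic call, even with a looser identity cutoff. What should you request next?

Both cutoffs use one reference, just as the fusion replicates use one arrangement of probes. A bin collects what resembles that reference, so genes that it omits probably register as inactive. Twenty matching calls could therefore lead you to abandon stations where cells are feeding.

Ask us to rebin before you pay for more sequencing, because the database can determine the predicted trophic mode. We will search the same proteins against PhyloDB with identical settings, check its coverage of your species, and show both sets of calls by station. Request KEGG pathway totals for each bin too, so that you can weigh photosynthesis and carbon fixation against digestion. Don't assume that the database with the welcome answer is correct. Treat conflicting stations as unresolved, and include those whose pathways suggest feeding in your grazing experiments.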